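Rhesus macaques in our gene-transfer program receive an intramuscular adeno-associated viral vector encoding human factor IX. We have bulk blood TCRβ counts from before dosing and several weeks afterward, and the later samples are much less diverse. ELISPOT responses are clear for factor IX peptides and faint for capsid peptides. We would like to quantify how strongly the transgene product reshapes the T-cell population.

These counts arise by sampling receptors from all circulating T cells. A clone starting at frequency p and growing by a factor g ends at pg/Σ(pg). Nothing in that expression identifies the stimulus, which could be factor IX, capsid or producer-cell residue.

Diversity, D = exp(−Σ p ln p), inherits this ambiguity. ELISPOT cannot resolve it, because it sees only one cytokine and the stimuli supplied. A vector without the antigen can therefore lower D about as much as the complete product, possibly tenfold. That magnitude rests on sparse mouse lentiviral evidence, so your controls must establish it for macaques.

1. Measure the vector's contribution, on which the whole attribution depends. Give a control group vector encoding no antigen, matched in production, dose, route and schedule. Sequence both groups before and after every injection and downsample equally. Add buffer-only animals to isolate time and handling.

2. Compute L = log10(D_after/D_before) per animal. Both groups experience the preparation, so mean L in treated animals minus mean L in controls estimates the transgene's added effect. A difference near zero does not rule out a factor IX response.

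3. Because different distributions can share one D, sum frequencies in bins divided at 0.01%, 0.1% and 1%. The top bin may separate groups better. Weigh differences against variation among animals.

4. Seek V/J biases and shared clonotypes recurring only in treated animals, expecting little exact overlap. Check that clonotypes common to all baselines stay stable, as a rough test for bystander effects.

5. Sequence peptide–MHC multimer-sorted cells to verify candidates, since bulk patterns may not hold among specific cells.

6. Restimulate cells with the whole preparation to detect responses that capsid peptides miss. This complements the sequenced controls but cannot replace them.

Until those controls exist, report reduced diversity after dosing without assigning it to transgene or vector, and give the ELISPOT result separately.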